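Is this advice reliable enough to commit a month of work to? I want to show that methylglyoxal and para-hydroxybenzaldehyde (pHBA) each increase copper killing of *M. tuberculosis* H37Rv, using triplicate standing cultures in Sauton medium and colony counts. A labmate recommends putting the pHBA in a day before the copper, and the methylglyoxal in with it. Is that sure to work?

Yes. Both schedules increase copper killing in your strain and medium.

If you simplified to one timing, you could lose one of your two results. What people see at the bench is that early methylglyoxal leaves more bacteria alive than copper alone does, and that pHBA seems to lessen killing when it accompanies the metal. That contrast comes from experience, without a measured head-to-head comparison, but the schedules your labmate recommends are established.

Start by giving the pHBA cultures 1.2 mM. Wait 24 hours, then add copper to all the cultures that need it. Dilute the methylglyoxal just before use and add it to its own cultures in that same session, at a dose that does no harm by itself. Copper sensitivity differs from one run to the next, so cover a range of concentrations to catch one that kills only part of the population. Match the timing of your untreated, copper-only and aldehyde-only controls to the treatments.

Take the advice, incubate for 10 days at 37°C, and plate.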